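A histidine tag is meant to let a protein be captured from culture medium. The enzyme ACE2, however, probably trims the tag off its own tail during days in insect cell culture. Little is captured, and a well-made protein appears never to have been expressed.

Slow crystallisation is meant to reveal a molecule's structure. Yet weeks in aqueous ethanol can turn a trifluoromethyl group on an aromatic ring into a carboxylic acid. Each procedure gives its subject time to become something else.

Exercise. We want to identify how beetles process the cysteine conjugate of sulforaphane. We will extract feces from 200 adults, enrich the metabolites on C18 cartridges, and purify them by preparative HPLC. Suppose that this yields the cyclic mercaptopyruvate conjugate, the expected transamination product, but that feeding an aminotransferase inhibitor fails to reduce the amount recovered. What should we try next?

Solution. Several steps separate excretion from observation, and a sample that keeps reacting ends up poorer in its original compounds and richer in their descendants. Cartridge and column supply the interval that culture and crystallisation supplied above. Like untagged ACE2, the recovered conjugate may owe its missing piece to a later event. We could then waste months trying stronger inhibitors against the wrong enzymes.

In fact, beetle feces can contain a 4-amino analogue that still holds the cysteine nitrogen and spontaneously becomes the mercaptopyruvate conjugate during purification. Recovering that product is thus no proof of transamination. Examine fresh, unfractionated extract by negative-ion LC-MS for m/z 295.025 as well as 296.009. Next, feed the [¹³C₃,¹⁵N]cysteine conjugate. The analogue should gain four daltons and its product three, so distinguish them at m/z 299 by retention time. If the nitrogen stays, investigate amino-group oxidation first.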